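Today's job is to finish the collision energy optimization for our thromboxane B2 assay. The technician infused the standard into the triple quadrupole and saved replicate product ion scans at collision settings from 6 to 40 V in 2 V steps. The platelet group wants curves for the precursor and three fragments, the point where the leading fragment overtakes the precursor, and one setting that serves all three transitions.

These curves arise as ions are accelerated into a gas, with harder collisions moving more signal from precursor to fragments. When the energy is set as normalized collision energy on a Q Exactive HF, mediator spectra often stay constant below about 18, possibly because the applied energy has a floor. There I would keep one plateau point and trust the fit only above the edge.

Our scans came from a triple quadrupole, however, where the setting is a directly specified voltage. That figure of 18 has no bearing on 18 V. I will use the whole evenly spaced series, including the low end.

First, I will extract the four ions with a window suited to unit resolution, divide each by its scan's summed intensity, and calculate the mean and scatter at every voltage.

Next, I will plot the ions and fit each separately. A reasonable empirical shape to try is

I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)),

where E is the voltage, s the scale, δ the shift, and μ and σ the position and width parameters. I will use bounded Levenberg-Marquardt least squares, holding σ and E+δ above zero, and pick the lowest Akaike information criterion from a grid of starts. Eighteen voltages are plenty for four parameters.

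Then I will plot residuals against voltage and compare them with the replicate scatter. A run of errors in one direction at either end would make me reconsider the curve shape.

Finally, I will read off where the precursor and leading fragment intersect, provided that falls within 6 to 40 V. A crossing below 18 V is as reportable as any other. For the shared setting, I will multiply the three fragment curves, take the voltage at the maximum, and confirm the signals with an injection of standard.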